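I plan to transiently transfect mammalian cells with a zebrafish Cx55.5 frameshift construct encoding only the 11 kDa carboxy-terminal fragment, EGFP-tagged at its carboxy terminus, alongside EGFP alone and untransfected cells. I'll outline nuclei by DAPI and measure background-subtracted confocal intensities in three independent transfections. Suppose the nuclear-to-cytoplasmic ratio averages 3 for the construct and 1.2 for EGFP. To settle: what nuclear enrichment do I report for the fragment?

EGFP is about 27 kDa, has no strong targeting signal and diffuses through nuclear pores, so on its own it spreads almost evenly between nucleus and cytoplasm. That is what the control ratio of 1.2 shows. The fusion is about 38 kDa, still small enough to cross the pores passively, although more slowly. Diffusion only evens out concentrations, so holding a threefold excess in the nucleus requires import or binding to something there.

Could a tag more than twice the fragment's mass be responsible? To create this result, EGFP would need a substantial nuclear preference of its own, and the control measures that preference as slight. The added bulk could slow entry or partly cover a targeting signal, but either would tend to weaken accumulation, and localization has clearly not been hidden here. The tag therefore gives no reason to discount the enrichment.

I will calculate the background-subtracted ratio for each cell, using untransfected cells to establish autofluorescence, and average within each transfection. The three transfection means will supply the error estimate, with n = 3.

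The result to report is that the EGFP-tagged carboxy-terminal fragment is enriched threefold in the nucleus over the cytoplasm, compared with 1.2-fold for EGFP alone. Relative to that control, the enrichment is 3 divided by 1.2, or 2.5-fold, and it is attributable to the Cx55.5 fragment.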